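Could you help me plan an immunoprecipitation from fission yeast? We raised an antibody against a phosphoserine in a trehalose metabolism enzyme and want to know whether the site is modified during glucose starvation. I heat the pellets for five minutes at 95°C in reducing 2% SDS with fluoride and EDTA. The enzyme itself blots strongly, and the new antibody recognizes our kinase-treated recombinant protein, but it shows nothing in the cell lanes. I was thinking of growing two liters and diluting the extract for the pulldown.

Compare your extraction with unheated glass-bead lysis before scaling up. Heating cells in SDS can abolish a phospho-specific signal despite inhibitors while total protein remains detectable. A pulldown could inherit that loss, and your recombinant control cannot reveal it because it skipped extraction.

Freeze two pellets from one starved culture in liquid nitrogen. Process one as before. Bead-beat the other for three one-minute rounds, cooling between them, in 300 µl of cold 50 mM Tris pH 7.5, 150 mM NaCl, 5 mM EDTA, 1% Triton X-100, 50 mM NaF, and protease inhibitors. Add SDS loading buffer and heat only half at 95°C for five minutes. Blot 50 µg of all three preparations with both antibodies.

If only bead lysis gives a band, switch to it, and omit heating if that removes the band. Verify specificity with a viable mutant lacking the serine. If everything stays blank, check recovery of phosphorylated recombinant protein added before lysis, then consider enrichment. Evidence for this loss is limited to one site, so keep hot SDS if it performs equally well.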